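A virologist would naturally assume that a mutant virus and its repaired control differ only at the edited gene. Yet purifying and propagating each stock can fix mutations elsewhere, which may create or conceal the effect attributed to the edit.

Likewise, a yeast strain from a histone mutant library can lose its drug sensitivity when the mutation is rebuilt in another host, possibly through background or gene dosage. In both cases, the result belongs to the whole stock.

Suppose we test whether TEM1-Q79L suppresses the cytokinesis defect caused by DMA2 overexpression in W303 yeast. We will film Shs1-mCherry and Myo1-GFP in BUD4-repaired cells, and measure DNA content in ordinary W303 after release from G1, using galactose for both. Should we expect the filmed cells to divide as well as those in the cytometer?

Two stocks are being treated as one, so their differences can pass for properties of the suppressor.

| Case | Change studied | Accompanying difference |
|---|---|---|
| Virus | Edited gene | Stray mutations |
| Library | Histone substitution | Possibly host or dosage |
| W303 | Hyperactive Tem1 | Intact or truncated Bud4 |

The comparison can't give the direction, which is a particular fact with no known mechanism. Expect septin clearance and proliferation with either allele, but restored division by cytometry only with the native truncation. Merging these assays would credit the filmed cells with a rescue they never completed.

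**What to do:** One rebuilt stock won't suffice, so vary BUD4.

- Make control, defect, suppressor and combined strains with each allele.
- Run cytometry and spot assays on all eight.
- Film the four repaired strains, plus the truncated defect and combined strains.
- Report clearance, constriction, division and growth separately for each allele.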